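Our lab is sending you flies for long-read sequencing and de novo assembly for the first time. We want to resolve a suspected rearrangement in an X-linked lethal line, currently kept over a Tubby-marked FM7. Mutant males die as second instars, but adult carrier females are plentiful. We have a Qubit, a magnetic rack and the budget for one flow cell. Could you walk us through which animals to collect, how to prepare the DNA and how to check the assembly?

I'd sequence mutant male larvae, whose single X avoids FM7's confusing inversions.

- Rebalance over FM7-GFP, since Tubby is unreliable in young larvae. If your balancer is FM7-A, also make a recessive fourth-chromosome marker homozygous. This removes its unmarked fourth carrying the X tip and rDNA, which could be mistaken for your rearrangement.
- Rinse and freeze 200 to 300 GFP-negative early second instars.
- Homogenise gently, digest with proteinase K and RNase, and use a high-molecular-weight magnetic bead kit with wide-bore tips. Don't vortex.
- Aim for 2 to 3 µg by Qubit. Ask us to check purity and size (mostly above 30 kb) before loading.
- Target at least 30-fold X coverage, meaning 60-fold autosomal. Assemble with Flye or hifiasm, align to the reference, and confirm breakpoints with spanning reads and PCR, using the parental strain as a control.

If larvae prove impractical, outcross the rebalanced carriers to the reference strain and sequence non-Bar daughters. Half their X reads will be mutant.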